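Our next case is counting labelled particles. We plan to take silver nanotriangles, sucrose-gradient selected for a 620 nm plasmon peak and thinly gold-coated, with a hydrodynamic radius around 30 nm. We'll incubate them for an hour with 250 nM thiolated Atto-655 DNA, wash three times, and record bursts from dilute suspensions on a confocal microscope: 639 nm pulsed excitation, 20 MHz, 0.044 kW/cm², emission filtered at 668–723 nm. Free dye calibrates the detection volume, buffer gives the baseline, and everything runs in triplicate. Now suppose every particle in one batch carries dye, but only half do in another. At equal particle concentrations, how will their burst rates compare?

Let's follow the dye first. It binds the gold through its thiolated DNA, stays in solution, or sticks to the tube. A particle this size can carry roughly tens to hundreds of strands. Three washes at roughly fiftyfold each reduce 250 nM free DNA to picomolar levels before the final dilution. Washing loses particles too, but we are comparing equal final concentrations. Strands that later detach are too dilute to label the bare particles appreciably.

Now we follow the light, because bare particles could count if the metal glows. Our 44 W/cm² is about 1.4 × 10^20 photons per cm² per second. With a rough absorption cross-section of 10^-10 cm² and a luminescence yield around 10^-6, a particle emits about 10^4 photons per second, much of it outside our filter. That is comparable to one free dye, and gives around one detected photon or less in a transit of a few milliseconds. To count as a burst, it would need tens of times more. Dyes touching the metal will be quenched, but those held away by DNA can be enhanced, so a particle carrying many should be far brighter.

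Scattered laser light is much stronger at its source, perhaps 10^10 photons per second. However, it stays at 639 nm, 29 nm short of our passband. Ordinary millionfold filter blocking, helped by the dichroic, brings it down to the single-dye level or below. The buffer blank cannot test either particle signal, though undyed triangles would readily confirm that both are small.

Finally, we count transits above threshold, which depend on concentration, diffusion and brightness. With similar dye loading on the labelled particles and the same threshold, the half-labelled batch should give about half the burst rate of the fully labelled batch after background subtraction. Its individual bursts should be about as bright, with the bare particles passing essentially unseen.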